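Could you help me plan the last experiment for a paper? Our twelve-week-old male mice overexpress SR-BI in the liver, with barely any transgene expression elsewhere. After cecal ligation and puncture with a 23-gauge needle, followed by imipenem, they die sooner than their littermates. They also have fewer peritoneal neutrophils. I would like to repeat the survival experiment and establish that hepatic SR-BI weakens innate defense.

Test for adrenal insufficiency in that repeat. Liver overexpression can nearly empty resting adrenal lipid stores and blunt corticosterone during sepsis, despite negligible adrenal transgene expression.

Randomize both genotypes to steroids or vehicle. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline containing 3% dimethyl sulfoxide. Give half doses daily for four more days.

Compare each steroid arm with its own genotype's vehicle arm, since harming controls also closes a gap. Rescue suggests an adrenal contribution if adrenal lipid and septic corticosterone are also low.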